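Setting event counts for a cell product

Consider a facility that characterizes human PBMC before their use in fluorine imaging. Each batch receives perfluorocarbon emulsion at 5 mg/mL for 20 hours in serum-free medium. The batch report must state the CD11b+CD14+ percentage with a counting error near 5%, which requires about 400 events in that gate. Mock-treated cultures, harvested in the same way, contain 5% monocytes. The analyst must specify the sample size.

The customary calculation divides 400 by the control fraction, giving 8,000 live events, and adds a small margin. Its flaw is that labeling itself can reduce the measured monocyte share by about an order of magnitude. High viability, ultra-low-attachment vessels and scraping do not rule this out.

Instead, multiply the control frequency by 0.06–0.12, which here predicts 0.3–0.6%. Calculate the acquisition more conservatively, as target / (baseline fraction × 0.05), or 160,000 live events. With 85% viability and 65% retention through staining and gating, about 290,000 cells must be stained. Where possible, let the monocyte count end the run.

These multipliers rest on sparse evidence. Each facility should test paired cultures from several donors, including transport, and choose a factor just beneath its lowest labeled-to-control ratio. The factor does not extend to other populations.

Monocyte recovery is also a quality measure in its own right. Compare absolute yields, stain a cold EDTA rinse for adherent cells, and use CD33 with HLA-DR to detect monocytes with diminished CD14. Additional events improve precision but cannot make a depleted sample representative.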